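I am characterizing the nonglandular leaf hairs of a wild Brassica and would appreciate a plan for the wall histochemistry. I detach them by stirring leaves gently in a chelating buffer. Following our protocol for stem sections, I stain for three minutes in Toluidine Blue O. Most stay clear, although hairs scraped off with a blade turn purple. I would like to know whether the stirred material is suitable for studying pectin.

Run a staining time course that extends beyond an hour before rejecting the stirred hairs. In Arabidopsis, stirred trichomes need about an hour to turn pinkish purple, while roughly handled, vortexed ones take five minutes. Damage is thought to open the wall to dye. Your scraped hairs may therefore be darker without holding more pectin. That mechanism is unproven, and the timing must be established afresh for Brassica.

Wash both preparations into phosphate-buffered saline. Dispense 20 µL aliquots through a trimmed tip and add 20 µL of 0.02% (w/v) Toluidine Blue O in water as a starting point. Examine them after 5, 30, 60 and 120 minutes in darkness, recording purple, faint and clear hairs. Use one incubation time at which both positive fractions have reached a plateau, and go longer if either is still increasing.

Alongside these, stain vortexed hairs as a dye control and treat stirred hairs with Ruthenium Red. Red walls or late purple color support the presence of pectin, though not its complete retention. If both stains stay weak, test for depletion chemically.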